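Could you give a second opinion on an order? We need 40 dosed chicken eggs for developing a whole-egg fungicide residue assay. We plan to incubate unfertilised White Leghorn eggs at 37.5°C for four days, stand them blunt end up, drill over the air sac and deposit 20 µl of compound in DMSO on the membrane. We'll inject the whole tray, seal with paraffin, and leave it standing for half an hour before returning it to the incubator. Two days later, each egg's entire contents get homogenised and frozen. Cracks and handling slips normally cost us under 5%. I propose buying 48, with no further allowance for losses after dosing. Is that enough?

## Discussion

Buying 48 to get 40 allows eight losses, or about 17 percent. At a 5 percent handling loss I expect two or three, and the chance of nine or more independent accidents is below one in a thousand. So the order fails only if something systematic removes eggs.

The usual reason for a large allowance after air sac dosing is embryo death from solvent, compound or handling. These eggs are unfertilised, so there is no embryo to kill and no developmental stage to reach. The same goes for worries about paraffin restricting gas exchange or half an hour of cooling.

Six days at 37.5°C will thin the albumen and weaken the yolk membrane, but a broken yolk is harmless when the whole contents are homogenised. Evaporation should remove a few percent of the mass, enlarging the air sac and making drilling easier. The 20 µl dose is tiny against both that space and roughly 50 ml of contents, amounting to about 0.04 percent DMSO. Some compound might stay on the membrane or degrade in the warmth, but that is a recovery question for the assay, which extra eggs would not fix.

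Spoilage is the remaining way to lose an egg after dosing. Sound eggs are rarely contaminated inside, albumen is hostile to bacteria, and the drilled hole is sealed with only two days left to run. With ordinary clean technique I would expect none or perhaps one to spoil, well within the five or so spares left after handling.

Yes, I'm confident 48 is enough. You should finish with about 45 usable dosed eggs, so place the order as proposed.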